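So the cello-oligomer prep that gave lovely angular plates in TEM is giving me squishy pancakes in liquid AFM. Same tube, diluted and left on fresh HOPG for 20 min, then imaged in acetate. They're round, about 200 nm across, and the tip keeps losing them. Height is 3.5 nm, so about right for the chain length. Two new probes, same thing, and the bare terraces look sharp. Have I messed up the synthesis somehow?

Your synthesis is probably fine, since the same tube gave angular plates in TEM. My best bet is the HOPG. Cello-oligomers that form rigid sheets on mica can appear soft, round and hard to track on graphite, which may reorganise them or pick up different assemblies. The height can still look right, so it doesn't validate the shape. This applies to p-nitrophenyl-labelled chains and is less certain for others, so check the same tube on mica.

Mix just before sampling because plates settle. Spread 60 µL at about 4 mg/mL in water on 1 cm² of freshly cleaved mica and air-dry for 16 hours. Rinse with water, gently blow off droplets and image at low force in 50 mM sodium acetate, pH 5.0. Start with 5 to 10 µm scans and measure only isolated plates, diluting if crowded. They should have straight edges, flat tops and a height that barely changes with force. If you can't find them, image in air first.

Report dimensions as dried and rehydrated on mica, since drying may alter them. To avoid drying, you could try 20 to 50 µL at about 0.05 mg/mL for 20 minutes and rinse gently, though they may not stick. Poly-L-lysine-coated mica, with its own blank, is the fallback.

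Meanwhile, put the same diluent and acetate on fresh HOPG, with the same timing and liquid exchange but no cellulose. If the pancakes appear, they aren't your product. The other possibilities are these:

- Nanobubbles form readily on HOPG and flatten or seem to vanish at higher force, then return when you back off. Degas the buffer under vacuum for about 30 minutes, let it reach room temperature and avoid putting cold liquid on a warm surface.
- Oily droplets, often silicone from disposable syringes, look very similar but persist with degassed liquids. Clean the fluid cell and handle fresh buffer with clean glassware.
- Residual enzyme or poorly ordered oligomer is worth checking if the blanks stay clean. Pellet the plates, wash them three times in water and compare with the original supernatant.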